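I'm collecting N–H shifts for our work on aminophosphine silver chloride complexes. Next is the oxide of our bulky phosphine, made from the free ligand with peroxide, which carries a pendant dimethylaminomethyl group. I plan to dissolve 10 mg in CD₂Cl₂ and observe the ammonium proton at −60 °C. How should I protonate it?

You needn't worry about freezing, since your solvent stays liquid to about −95 °C.

Adding acid to a ligand with two possible basic sites does call for thought when one of them is holding a labile metal. If the metal can leave as an insoluble salt, that site comes free and may take the proton. This is probably why triflic acid turns a bulky aminophosphine–AgCl complex into phosphonium salt and solid AgCl, while cold HCl keeps the silver bound, apparently as a soluble dichloride.

That route needs a metal to lose and a phosphorus lone pair to uncover. Your oxide has neither, and its amine is far more basic than its oxygen.

So use an ordinary strong acid with a weakly coordinating anion. Record a reference spectrum, add one equivalent of triflic acid, and look for the new N–H and a downfield move of the N-methyl signal.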